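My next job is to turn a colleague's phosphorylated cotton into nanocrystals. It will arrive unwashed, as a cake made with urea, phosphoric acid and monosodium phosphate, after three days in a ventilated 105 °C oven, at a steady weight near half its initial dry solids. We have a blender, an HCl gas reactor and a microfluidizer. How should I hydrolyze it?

An unwashed intermediate makes me think about carryover, because unfinished chemistry from one step can spoil another. With this recipe, HCl gas causes instant, permanent blackening when the cure is incomplete, probably through urea or its labile products. But that requires stopping while they are still decomposing. Three days and a level weight at the expected value mean that this cake will be fully cured.

I can use the ordinary gas route. I'll blend it, let it take up about 6% moisture, and give it four hours at 1.1 bar HCl. Then I'll flush, suspend, neutralize to pH 6.5, wash to below 50 µS/cm and microfluidize.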